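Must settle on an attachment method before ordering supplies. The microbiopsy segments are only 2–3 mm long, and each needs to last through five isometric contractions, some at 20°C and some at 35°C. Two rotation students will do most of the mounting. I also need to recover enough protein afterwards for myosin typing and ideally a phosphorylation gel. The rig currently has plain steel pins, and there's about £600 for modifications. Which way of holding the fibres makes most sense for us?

I'd use aluminium foil T-clips on small hooks, with glutaraldehyde-fixed fibre tips to help the ends hold at 35°C. Students learn clips faster than tying. Bend your pins or glue on fine stainless wire hooks; £600 should cover these, clips, fixative and forceps.

- Fix about 0.5 mm at each end, adding dye to show the spread, then clip over the fixed regions in cold relaxing solution.
- Activate once at 15°C before warming, and keep length changes tiny. Handled this way, even human IIA fibres usually tolerate body temperature.
- Pilot ten fibres, finishing at 20°C to check for under 10–15% force loss.
- Cut the fixed tips off before extraction, since cross-linked protein won't run properly.
- For segments too short to clip, tie with 10-0 nylon.

The remaining 1–2 mm should be enough for silver-stained myosin typing. Phosphorylation gels may need pooled fibres, so freeze some fresh biopsy too, which also avoids changes caused by skinning and activation.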